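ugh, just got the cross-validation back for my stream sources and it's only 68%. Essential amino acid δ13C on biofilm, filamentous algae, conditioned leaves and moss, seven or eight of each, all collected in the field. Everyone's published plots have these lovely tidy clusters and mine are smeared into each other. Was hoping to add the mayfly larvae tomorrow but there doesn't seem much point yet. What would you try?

I'd go ahead with the mayflies. Chance is about 25% with four groups, so 68% is real signal, and those tidy plots often show pure cultures on axes fitted to the same samples. Your likeliest problem is that the sources really overlap: biofilm contains algae, microbes and detritus, while moss and conditioned leaves carry their own biofilms.

Start with the confusion matrix. If most errors are between biofilm and filamentous algae, merge them as algal production and rerun. If leaves and moss also swap, try algae versus plants, remembering that this mixes terrestrial and aquatic production. Fewer groups score better by chance alone, so choose ones that answer your ecological question and report both versions.

Next, compare measured values with values centred on each sample's essential amino acid mean. Centring helps when site differences smear the groups, but within one stream it can discard useful separation between algae and leaves. With about 30 samples, overfitting is also plausible, so stick to around five well-measured amino acids and try shrinkage LDA with leave-one-out validation. For ordinary LDA, drop one amino acid after centring, since it is redundant. Each sample is worth about three percentage points, so don't chase small gains.

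Then colour a PCA by site and analytical batch. Batch clustering, or replicate scatter much above 0.5 to 1‰, would send me back to the standard corrections and peak integration. If the measurements look sound, examine leftover material under a microscope. Cleaned moss tips, rinsed filaments and unconditioned leaves would give purer endpoints, and published algal, bacterial and fungal fingerprints can suggest what is pulling the field samples together.

Project the larvae onto the source axes without including them in training, and clear or remove their guts if they aren't processed yet. They may sit clearly at the algal end, which could answer your question already. If they land in the overlap, use pooled sources in a mixing model and add fatty acids or bulk δ2H.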